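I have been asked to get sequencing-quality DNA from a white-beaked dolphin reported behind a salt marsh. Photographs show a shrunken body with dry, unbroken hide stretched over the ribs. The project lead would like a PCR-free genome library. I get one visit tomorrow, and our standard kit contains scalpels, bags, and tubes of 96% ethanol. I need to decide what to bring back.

My instinct is to take skin, which usually gives the most and cleanest DNA. But this library also depends on fragment length, and a high concentration would tell me next to nothing about that. That hide has been sitting in sun and rain. The muscle beneath has been sheltered, and drying should have slowed its decay, so it may hold the longer DNA.

First, I will score the carcass from 1, just dead, to 5, mummified. If it is really a 4, still in advanced decomposition, I will expect fragmentation everywhere and plan a degraded-input library. A true 5 may actually offer better prospects.

Second, assuming it is a 5, I will cut deep muscle from the back, below and behind the dorsal fin. I want enough for several extractions, since any one could come out nearly empty. Processing extra ought to compensate, although that is unproven.

Third, I will bag the muscle and freeze it at −20 °C with no ethanol. This is where habit could cost me, because muscle left in ethanol at room temperature tends to be more fragmented. I do not know whether chilled ethanol would do.

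Fourth, I will take skin too and put it in ethanol, which suits skin this far gone better than freezing.

Fifth, I will extract both, digesting muscle for about 1.5 hours and skin overnight.

Sixth, I will measure DNA integrity numbers by automated electrophoresis. The case for muscle is narrow and other labs report mixed outcomes, so I need to see it in this animal. I will check integrity, amount, and purity individually against the provider's specifications, without trusting absorbance ratios below about 20 ng/µL.

Finally, I will request shallow sequencing to find out how much is dolphin and how much is microbial. I will also warn the lead that PacBio quality is unlikely.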